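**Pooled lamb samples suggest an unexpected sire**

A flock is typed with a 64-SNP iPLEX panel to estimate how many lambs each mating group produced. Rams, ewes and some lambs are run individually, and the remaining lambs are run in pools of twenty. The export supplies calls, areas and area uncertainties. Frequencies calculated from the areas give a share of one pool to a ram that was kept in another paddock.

**Possible cause:** Absent alleles often register small areas, spreading homozygotes inward.

**Remedy:** Deduct each area's own uncertainty in every sample. Homozygote clusters can sharpen considerably, while heterozygotes barely change. Reject corrected totals below about 3, set negatives to zero and recompute p = atan2(corrected B, corrected A)/(π/2).

For each SNP, read pool frequencies off straight lines joining (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping beyond them. Homozygotes can remain far from the endpoints, which heterozygote-only adjustment misses.

**Check:** Accuracy gains are unconfirmed, so compare cluster plots and test a pool of known lambs, especially at rare alleles.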